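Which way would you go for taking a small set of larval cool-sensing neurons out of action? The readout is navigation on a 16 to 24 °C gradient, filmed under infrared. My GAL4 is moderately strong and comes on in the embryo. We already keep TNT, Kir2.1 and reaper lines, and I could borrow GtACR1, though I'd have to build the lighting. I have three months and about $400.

I'd use TNT, with Kir2.1 as independent confirmation. You already have both, TNT works well in larval sensory neurons, and an embryonic driver gives it time to act even in young larvae. Set up both crosses now, since agreement between blocking release and reducing excitability is much more convincing than either alone.

Include the driver and each effector crossed to your background strain, plus inactive TNT if you can get it. Rear everything at 25 °C from egg collections of about four hours. I'd test first or early second instars, which avoid cool temperatures robustly, whereas late third instars shift toward cooler preferences and could hide your effect.

Start with 15 to 20 larvae per plate, released near 20 °C and filmed for 10 to 15 minutes. Aim for ten plates per genotype over at least three days, treating each plate as a replicate. Measure the temperature on the agar itself, reverse the gradient for some runs and include a uniform plate to catch directional bias. Divide velocity along the gradient by crawling speed so that slow larvae don't look like poor navigators.

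Reaper is the fallback if the two effectors disagree or give weak effects. Its advantage is that you can see whether it worked, but a moderate driver may leave survivors, so coexpress GFP and count cells at the age you test. Adding hid usually improves killing.

GtACR1 is worth building for only if you need to exclude developmental effects or silence during individual turns. It needs retinal food and green light, which larvae can see and avoid, so you would also need illuminated controls without retinal.

Allow a month for checking expression and piloting, a month for data and a month in reserve. I'd spend the money on a fine thermocouple and a second driver for the same neurons, which guards against effects from other cells in your GAL4 pattern.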